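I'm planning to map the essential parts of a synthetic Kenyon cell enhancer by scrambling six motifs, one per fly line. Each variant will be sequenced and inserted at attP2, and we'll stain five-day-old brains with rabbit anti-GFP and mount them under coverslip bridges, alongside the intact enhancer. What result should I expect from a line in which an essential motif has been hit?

Expect little or no GFP, but be careful about reading that backwards. You would be inferring a loss of function from darkness, and the only evidence that the cells exist is the very signal under test. In any such assay, cells that are missing or have changed identity can look just like cells in which the reporter is off.

Here, a line with abnormal Kenyon cells could make a dispensable motif look essential. Synthetic enhancer lines can lack both GFP and a Kenyon cell marker, possibly through cell loss, although the frequency and cause are unknown. Sequencing, attP2 and a bright parent line cannot exclude this.

So add mouse anti-Dachshund, with a spectrally separate secondary, and examine about ten age-matched brains per line beside the intact enhancer. Find the Kenyon cell clusters anatomically, since other neurons also carry Dachshund, and image their full depth. The result that supports an essential motif is normal Dachshund with no GFP. If both are missing from the clusters while Dachshund stains elsewhere, report that variant as inconclusive and leave its motif unassigned.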